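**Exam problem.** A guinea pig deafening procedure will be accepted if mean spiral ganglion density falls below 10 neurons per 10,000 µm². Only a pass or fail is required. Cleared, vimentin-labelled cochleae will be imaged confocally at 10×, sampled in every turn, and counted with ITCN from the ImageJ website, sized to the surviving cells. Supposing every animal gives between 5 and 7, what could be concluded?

**Specimen answer.** Uneven loss along the cochlea might make a sample unrepresentative, but every turn is included.

An automated count is being judged against an absolute standard, so a lenient built-in detection rule could matter. This version of ITCN reportedly runs at threshold 0.0 and gives about 1.6 times the manual count, probably by accepting weak peaks. Estimating actual density would call for the UC Santa Barbara version at 0.1, or multiplication by about 0.63.

To produce a false pass, however, an error must lower the count, and this one raises it. Readings of 5 to 7 are already under the limit with any spurious cells included, and removing those could only take them further under. The procedure would pass, and that decision needs no recount or correction.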